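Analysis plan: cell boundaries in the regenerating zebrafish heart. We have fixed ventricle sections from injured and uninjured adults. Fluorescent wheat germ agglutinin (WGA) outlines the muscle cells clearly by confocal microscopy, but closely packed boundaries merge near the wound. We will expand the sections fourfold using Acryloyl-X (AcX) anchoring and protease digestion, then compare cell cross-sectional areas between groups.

Boundaries will be labeled through an anchored intermediate. AcX attaches to amines, and lysine-poor WGA offers few, so even a crisp stain can largely wash out of the gel. Missing boundaries would merge cells and inflate their areas.

Mildly permeabilized sections will receive biotinylated WGA (5–20 µg/mL), followed by acrylamide-modified streptavidin (10–20 µg/mL), each overnight with thorough washing and no free biotin. The streptavidin must precede gelation, because it copolymerizes and holds the pattern if the lectin leaves. After AcX, gelation, digestion and protease removal, gels will receive 1 µM biotin-coupled fluorophore overnight, then be washed and expanded. These amounts are unvalidated starting points.

The approach has worked in mouse brain, but experience varies between laboratories, so we will first check it in heart. The pilot will include directly labeled WGA and a no-WGA control for endogenous biotin and nonspecific binding. Exposures will come from the expanded pilot, without assuming antibody-like retention. Areas will be measured only at well-labeled depths and divided by the square of the measured expansion factor.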